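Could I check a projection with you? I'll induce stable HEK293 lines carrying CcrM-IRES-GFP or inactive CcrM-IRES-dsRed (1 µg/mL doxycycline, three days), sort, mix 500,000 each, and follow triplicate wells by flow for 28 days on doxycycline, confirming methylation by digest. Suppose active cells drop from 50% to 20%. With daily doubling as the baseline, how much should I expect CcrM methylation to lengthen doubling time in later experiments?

The ratio is the easiest thing to work with. Active to inactive starts at 1:1 and ends at 1:4, so the active cells fall behind by two doublings. If the inactive cells double 28 times in 28 days, the active ones double 26 times. That gives 24 × 28/26, or about 25.8 hours per doubling.

Before assigning that to methylation, I'd ask whether the colours could be responsible, since each construct has its own. To produce this shift, GFP would have to slow growth by about 7% more than dsRed does. That would be a large cost for a generally well-tolerated marker, especially downstream of an IRES, where translation is usually weaker. It also runs against the likely direction. Where the two differ, dsRed tends to be the more troublesome because it forms tetramers and can aggregate, and here it is in the population that wins. If I allow a rough marker difference of 1–2% either way, the estimate moves by up to about half an hour, which leaves the projection much the same.

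Both populations share the doxycycline, medium and passaging, and both make a CcrM protein, while your digest will confirm that methylation differs between them. It is reasonable to attribute the disadvantage to the enzyme's activity.

The calculation gives net growth averaged over four weeks, so it includes any extra cell death as well as slower division. With a steady cost, you should see about 41% active cells on day 7, 33% on day 14 and 26% on day 21. In a three-day experiment, you would have only about 14% fewer cells than in the control.

For these lines under the same induction, plan on a doubling time of roughly 26 hours, which is about two hours, or 8%, longer than baseline.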